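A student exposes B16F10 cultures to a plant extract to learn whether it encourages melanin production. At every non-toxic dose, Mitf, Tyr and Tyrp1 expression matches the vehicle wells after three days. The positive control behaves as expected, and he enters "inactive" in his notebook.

**What could he have missed?** The extract might amplify keratinocyte signals such as αMSH, which his monoculture lacks.

**Why does the positive control not settle it?** It provides its own stimulus, so it works even where an amplifier cannot.

**What should he do next?** He should titrate αMSH to the highest dose that does nothing alone, starting around 0.2 nM, then compare that dose plus extract with that dose alone at 72 hours. A rise indicates potentiation. Keratinocyte co-culture is an alternative, although it may be less sensitive.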